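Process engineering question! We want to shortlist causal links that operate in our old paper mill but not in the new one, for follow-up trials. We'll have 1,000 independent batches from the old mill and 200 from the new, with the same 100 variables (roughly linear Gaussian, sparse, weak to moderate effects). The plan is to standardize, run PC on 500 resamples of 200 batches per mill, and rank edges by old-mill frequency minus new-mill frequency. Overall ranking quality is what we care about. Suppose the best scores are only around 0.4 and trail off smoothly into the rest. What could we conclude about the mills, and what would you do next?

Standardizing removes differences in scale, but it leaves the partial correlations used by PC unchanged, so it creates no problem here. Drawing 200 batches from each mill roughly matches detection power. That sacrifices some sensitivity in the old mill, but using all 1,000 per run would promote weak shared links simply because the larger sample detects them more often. Which error costs the ranking more? A partial correlation of 0.12 passes a single 5% test about 40% of the time with 200 batches, against about 97% with 1,000. A link's score cannot exceed its old-mill frequency, so even one wholly absent from the new mill could stall near 0.4 and blend into the noise. Your pattern could come from the analysis itself, and would not show that the mills are alike.

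Both errors are real, and argument alone cannot weigh them. In limited experimental testing on sparse, roughly linear Gaussian networks, the lost power tends to matter more when seeking links unique to the larger dataset, and full-size bootstrapping tends to rank them as well as matching or better. You can check that here by simulating a few network pairs with known differences at your sample sizes and comparing the two schemes by AUROC.

I would rerank using 500 resamples per mill, drawn with replacement at 1,000 batches for the old and 200 for the new. Shortlist by old frequency minus new, expecting some weak shared links among the leaders.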